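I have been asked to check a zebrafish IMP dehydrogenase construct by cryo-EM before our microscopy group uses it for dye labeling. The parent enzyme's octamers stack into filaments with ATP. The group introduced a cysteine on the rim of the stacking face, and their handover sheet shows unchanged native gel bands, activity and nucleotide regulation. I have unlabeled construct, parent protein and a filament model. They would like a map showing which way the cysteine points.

Before choosing software settings, I need to ask what will be in the ice. That cysteine sits where octamers meet. Octamers can turn over substrate and bind regulators on their own, so the assays could pass with stacking gone. The gel cannot promise long filaments after dilution and freezing either. If I only trace filaments, I might discard the main population.

I'll confirm the residue's contacts in the model, then melt construct and parent side by side and subtract the parent's Tm. A clearly negative difference would worry me further, though it could just reflect a weakened domain.

The position already justifies picking single particles first. I'll use octamer-sized blobs, a box 1.5–2 times the longest axis, and a second, larger pick for stacked pairs, with helical symmetry off. Tracing can follow if raw images or reference-free classes contain filaments.

I'm extrapolating from sparse evidence on a different enzyme, so I need parent grids at identical concentration and buffer. I'll also test solubility with ATP and screen that condition separately before telling the group whether their construct assembles.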